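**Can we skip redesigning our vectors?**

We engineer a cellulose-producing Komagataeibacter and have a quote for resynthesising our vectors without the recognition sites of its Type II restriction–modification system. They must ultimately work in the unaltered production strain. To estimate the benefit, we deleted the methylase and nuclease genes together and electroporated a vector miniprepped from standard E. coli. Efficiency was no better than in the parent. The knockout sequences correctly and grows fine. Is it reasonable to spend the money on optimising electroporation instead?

**Best answer**

Make a mutant lacking only the endonuclease activity before you decide. Your forecast assumes that the knockout's other defences stayed the same, but removing a methylase can derepress a Type IV nuclease. That enzyme may cut DNA carrying E. coli Dcm marks or the parent's marks. You could have traded one strong barrier for another, in which case site-free vectors might still help the production strain greatly.

This requires no extra mutation and spares the knockout's chromosome, which lacks the targeted mark, so your checks would miss it. It is not known how widespread the effect is. Here is how to find out for your strain.

1. Isolate one vector from E. coli, the parent and the full knockout. Methylation-deficient E. coli makes a useful fourth source. Transform the parent and both mutants with each.

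2. Using DNA with unprotected sites, divide transformants per microgram in the endonuclease-only mutant by those in the parent. **This is fold restriction, and roughly the gain that removing the sites could offer.** Work out intervals on log efficiencies. Parent-derived vector should give about one.

3. Check whether the full knockout takes its own vector much more readily than the parent's. If so, pass that vector through E. coli again. Losing the advantage points to modification rather than a plasmid mutation.

4. Grow competent knockout cells expressing the methylase alone, beside an empty-vector control. If it represses a second barrier, methylated DNA will do better while the knockout's own DNA is unaffected.

5. If those tests are positive, compare transcriptomes under the same growth conditions and look across the genome for induced nucleases. Deleting the candidate from the knockout should remove the source preference. A promoter reporter with an intact or disrupted methylation site tests whether repression is direct.

Dismiss this system only if step 2 gives a ratio tightly around one. If both mutants behave alike across sources, your original test was sufficient. So far, you know only that net transformation didn't change.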